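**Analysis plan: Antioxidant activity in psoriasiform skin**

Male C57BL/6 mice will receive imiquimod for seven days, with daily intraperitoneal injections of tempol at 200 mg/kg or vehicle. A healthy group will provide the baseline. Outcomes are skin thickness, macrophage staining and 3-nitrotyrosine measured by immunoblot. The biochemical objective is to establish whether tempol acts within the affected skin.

The primary comparison will use a dedicated cohort whose skin is collected and snap-frozen 30 minutes after the final tempol or vehicle injection, with cream timing matched. Next-day sampling is unsuitable because nitration regains diseased levels by 24 hours, even when lesions improve. After verifying an increase with disease, we will compare whole-lane signal, normalized to GAPDH, between tempol and vehicle. We will report the interval with the estimate. Because timing evidence is sparse, any claim about peak effect or duration will require additional sampling times.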